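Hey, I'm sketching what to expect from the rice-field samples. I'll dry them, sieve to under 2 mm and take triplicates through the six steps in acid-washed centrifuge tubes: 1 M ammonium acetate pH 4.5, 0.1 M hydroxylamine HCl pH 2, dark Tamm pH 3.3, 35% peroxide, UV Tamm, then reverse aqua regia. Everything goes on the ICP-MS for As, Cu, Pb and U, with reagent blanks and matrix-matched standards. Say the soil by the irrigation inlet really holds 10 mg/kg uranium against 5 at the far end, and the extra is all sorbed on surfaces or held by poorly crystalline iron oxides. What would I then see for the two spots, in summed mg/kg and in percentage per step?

Sorbed uranium should come off mainly in the acetate, and uranium in poorly crystalline iron oxides mainly in the dark Tamm, with perhaps a little in the hydroxylamine. Reverse aqua regia won't fully dissolve zircon or silicates, so your sums may fall below the true totals. That shortfall should be similar at both spots, though, and all your extra uranium is extractable, so the difference survives.

The percentages depend on the sum, so unchanged pools will take a smaller share at the inlet. As a rough illustration, if the far end gave 1, 0.5, 1, 0.5, 1 and 1 mg/kg, that would be 20, 10, 20, 10, 20 and 20%. Splitting the extra equally between steps one and three would give 3.5, 0.5, 3.5, 0.5, 1 and 1 mg/kg, or 35, 5, 35, 5, 10 and 10%.

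So expect sums near or somewhat below 10 and 5 mg/kg, about 5 apart. At the inlet, acetate and dark Tamm together take a larger share, while the last three steps keep about the same mg/kg and roughly halve in percentage.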